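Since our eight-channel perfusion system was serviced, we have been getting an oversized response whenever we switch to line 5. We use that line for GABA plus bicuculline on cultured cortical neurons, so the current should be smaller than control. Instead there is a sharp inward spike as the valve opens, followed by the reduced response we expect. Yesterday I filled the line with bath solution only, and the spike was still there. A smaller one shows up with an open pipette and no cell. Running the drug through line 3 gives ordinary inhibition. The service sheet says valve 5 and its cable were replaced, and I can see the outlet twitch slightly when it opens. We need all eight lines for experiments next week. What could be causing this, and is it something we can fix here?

This is almost certainly a switching artefact from the new valve, and you can probably fix it yourselves. The twitch points to a pressure pulse jolting the cell, although the new cable could also be causing electrical pickup.

1. Separate the two with an open pipette. Close line 5 upstream, disconnect and cap its feed to the manifold, then fire the valve. A spike that disappears implicates the fluid or tubing. One that remains suggests pickup, provided the outlet is now still.

2. For a pressure pulse, flush out bubbles, reseat the tubing in the valve and match the reservoir height and flow to line 3. Clamp the outlet near its tip, leave a slack loop of soft tubing after the valve and check that any rubber mounts were refitted.

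3. For pickup, route the cable away from the headstage and compare its shielding, grounding and any suppression diode with those of a good channel.

4. If the spike persists, swap the valve and then the cable with those from line 3, and request a replacement for whichever carries the fault.

Confirm the repair with bath solution on a cell. If parts won't arrive by next week, give line 5 a solution whose onset you don't measure, provided the jolt doesn't threaten the seal.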